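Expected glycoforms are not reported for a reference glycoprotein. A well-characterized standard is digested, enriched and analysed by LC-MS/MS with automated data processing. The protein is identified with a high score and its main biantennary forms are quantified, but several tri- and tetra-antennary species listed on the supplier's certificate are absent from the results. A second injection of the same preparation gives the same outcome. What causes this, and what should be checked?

Most likely, the search excludes the larger glycans. Check that the glycan list contains the certificate's compositions, and that mass and charge limits accommodate them.

To confirm, extract their expected 3+ to 5+ precursors, allowing for later elution of sialylated forms. If they have good MS/MS spectra, correct those settings, allow isotope errors up to +2 and search again. If spectra are missing or poor, include higher charge states, lengthen injection time and use stepped HCD around 20/30/40. For library-based DIA, also check that identified forms reach the library, since FragPipe 22.0's default glyco-N-DIA workflow drops glycans without UniMod identifiers and you may need another builder.

If the precursors are absent, extend the scan to at least m/z 2000 and run unenriched digest to test for enrichment losses.

Certificates usually describe released glycans pooled across sites, so minor species may be undetectable at any single site. Released-glycan analysis of your lot would confirm their abundance.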